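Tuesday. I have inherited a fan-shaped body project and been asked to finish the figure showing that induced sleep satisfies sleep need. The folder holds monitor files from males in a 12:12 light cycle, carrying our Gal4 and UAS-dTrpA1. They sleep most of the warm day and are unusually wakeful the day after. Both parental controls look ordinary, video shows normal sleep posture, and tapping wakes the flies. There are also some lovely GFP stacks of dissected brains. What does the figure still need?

Those stacks all stop at the neck. If this driver also labels the ventral nerve cord, the sleep could come from the brain and the next day's wakefulness from the cord. Parents, video and tapping cannot tell me, since none locates the cells.

So I'll cross the driver to UAS-dTrpA1 with and without tsh-Gal80 to subtract the cord, and make driver-only and effector-only controls both ways. I need GFP in brain and cord at fixed settings. The cord must go dark while my target stays bright. If the target expresses tsh, this won't work.

Everything runs together, still males in 12:12, through a 22°C baseline, 24 hours at 29°C and a full recovery day. For each phase I'll take the experimental change from baseline minus the control change, then test whether Gal80 alters it. A lost asterisk isn't enough.

If equally strong sleep is followed by no drop, I can't write "rebound". Weaker sleep would be ambiguous, since it could shrink a real rebound. If both phases survive, homeostasis is still only possible. Such splitting has little evidence behind it so far, so I won't presume the answer.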